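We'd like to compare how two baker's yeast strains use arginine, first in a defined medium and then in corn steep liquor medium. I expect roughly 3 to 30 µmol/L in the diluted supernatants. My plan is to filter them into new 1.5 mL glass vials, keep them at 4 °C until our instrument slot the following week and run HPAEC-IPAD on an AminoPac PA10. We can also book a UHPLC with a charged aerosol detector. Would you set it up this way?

I would change the vials for both media and the instrument for one.

Start by putting all samples, standards and blanks in polypropylene. Unwashed glass produces a peak that overlaps arginine and builds up in storage, from around 0.6 µmol/L of apparent arginine to around 2.4 after a week in the fridge. A 5 µmol/L sample could read about 50% high, making a strain seem to leave arginine unused. A blank prepared on the day would miss most of this. Polypropylene gives only a small, steady negative signal.

Next, check your glass if you would like to keep it, since what is known covers only one vendor's glass on your column. Inject pure water from both vial types, fresh and after your longest wait, with a 3 µmol/L standard. If nothing appears at arginine's position, your glass is fine.

If a glass-only peak is big enough to affect your lowest sample, stay with polypropylene or wash the glass. Soak it in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. Fresh blanks lose the peak after this, but don't count on stored ones doing the same until you have repeated both.

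Then deal with the corn steep liquor. It has its own overlapping peak, which inflates arginine even in polypropylene, mainly early in fermentation. Run those samples by reversed-phase UHPLC with charged aerosol detection, which recovers arginine to within about 10%. Its quantification limit is about 10 µmol/L rather than 0.3, so dilute less and report anything lower as below the limit. It won't separate glucose from xylose, should you also want sugars. Glass peaks elute far from arginine on that method, so they should not bias it, judging by retention times.

Order polypropylene vials, run the defined-medium samples by HPAEC-IPAD and book the UHPLC for the corn steep liquor samples.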